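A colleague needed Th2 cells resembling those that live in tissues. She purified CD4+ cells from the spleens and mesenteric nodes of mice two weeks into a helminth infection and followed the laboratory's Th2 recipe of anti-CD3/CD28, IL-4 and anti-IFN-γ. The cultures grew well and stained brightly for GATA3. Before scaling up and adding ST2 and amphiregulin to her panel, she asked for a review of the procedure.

Most people would simply add IL-33 to her existing recipe. That helps little, because anti-CD3/CD28 holds down both the proportion and the number of ST2+ cells even with IL-33 present. Bright GATA3 shows only that she has Th2 cells. The infection has already primed them, and what they lack is a tissue signal.

She should therefore start again without anti-CD3/CD28. IL-4 and anti-IFN-γ can go too, and parasite antigen is no substitute, since it also produces ST2-negative cells.

Each well of an uncoated 12-well plate should receive 1.2 mL of total CD4+ cells at 0.5 million/mL in complete RPMI, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. After five days, she can expect ST2 on about half of the IL-4-expressing cells. For scaling up, IL-25 and TSLP at 25 ng/mL each raise yield only when given together, although the resulting cells are less well characterized.

She should keep her old recipe and IL-2 alone as controls, and judge all conditions by absolute GATA3+ST2+FOXP3− counts.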